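A reporting tool can interfere with its subject, and giving it to every group doesn't cancel the interference.

In the developing fly eye, partly silencing a gene can stall a wave of differentiation. Adding a signalling reporter can stop that wave from starting at all, possibly because its regulatory DNA weakens the signal. Only reporter-free animals reveal the true defect.

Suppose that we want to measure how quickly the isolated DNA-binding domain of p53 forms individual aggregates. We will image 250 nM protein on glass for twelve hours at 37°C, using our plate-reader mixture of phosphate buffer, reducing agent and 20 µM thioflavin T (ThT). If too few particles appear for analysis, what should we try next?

No sample here goes through the process unlabelled. In any such design, a process hindered by its reporter looks like one that is weak by nature.

- The fly reporter matches ThT.
- The differentiation wave matches protein assembly.
- Reporter-free animals match reactions stained only afterwards.

The dye might therefore be lowering the count, and we would wrongly call the domain slow to aggregate. That remains a suspicion for this fragment. In dilute full-length p53, however, 10 µM inhibits aggregation, probably by binding assembling species, while 1 µM displays single aggregates without significant effect.

Unlike a reporter gene, a dye is easily diluted. Before adding protein or heat, try 0, 0.5, 1, 5, 10 and 20 µM ThT. Bring every reaction to the same final dye concentration, and compare particle number, area and brightness. Continue with the lowest dose that detects particles live and matches the reaction stained only afterwards.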